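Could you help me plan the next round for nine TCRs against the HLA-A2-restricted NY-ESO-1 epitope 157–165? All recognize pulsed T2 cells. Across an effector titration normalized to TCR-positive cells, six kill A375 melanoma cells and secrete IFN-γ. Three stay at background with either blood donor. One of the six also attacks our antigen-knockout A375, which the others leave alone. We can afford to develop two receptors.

Drop the three nonresponders and proceed with ordinary ranking.

A negative result on a single line deserves suspicion when every receptor against an epitope fails there. The line might then supply too little antigen or be an unfavorable background, and you would need a higher-expressing target and an unrelated one before rejecting anything. Your nine receptors share one epitope, however, and five recognize A375 in an antigen-dependent way. That establishes presentation, so you need no extra lines to justify this cut.

1. Remove the receptor that attacks the knockout, because its activity does not require the intended antigen.
2. Compare the remaining five by peptide titration and by killing and IFN-γ at effector-to-target ratios from 1:1 to 1:50.
3. Test them in purified, transduced CD4 cells as well. Coreceptor independence can separate receptors whose CD8 curves overlap.
4. Choose the best two by function, since multimer brightness is an unreliable guide.
5. Confirm both on HLA-A2-positive, antigen-positive patient tumor cells if available, because A375 cannot establish what those tumors present.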